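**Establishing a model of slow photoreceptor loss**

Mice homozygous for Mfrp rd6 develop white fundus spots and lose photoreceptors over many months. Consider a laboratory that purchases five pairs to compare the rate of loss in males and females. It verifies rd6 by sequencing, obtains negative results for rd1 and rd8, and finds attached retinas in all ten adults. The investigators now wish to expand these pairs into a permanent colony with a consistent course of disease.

One further genotype is required. Pde6b rd10 can be present in rd6 mice of commercial origin, and an rd1 assay directed at exon 7 cannot detect its exon 13 substitution. Attached retinas offer little reassurance, because carriers do not detach. On average, however, a quarter of the offspring of two carriers are homozygous and lack a detectable outer nuclear layer at six weeks.

Exon 13 should therefore be amplified from every founder and Sanger sequenced at c.1678C>T. The coding strand shows C in wild-type mice, both C and T in carriers, and T in homozygotes. Only rd6 homozygotes clear of rd1, rd8 and rd10 are bred. Their DNA is archived, and later imports are tested likewise.

Since any panel is incomplete, early litters and subsequent generations undergo OCT at four and six weeks. A subgroup with detachment or severe thinning suggests another mutation and, if unexplained, warrants whole-genome sequencing of affected and unaffected relatives.

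The frequency of this contamination is unknown, as the evidence derives from one colony, but the test is inexpensive.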